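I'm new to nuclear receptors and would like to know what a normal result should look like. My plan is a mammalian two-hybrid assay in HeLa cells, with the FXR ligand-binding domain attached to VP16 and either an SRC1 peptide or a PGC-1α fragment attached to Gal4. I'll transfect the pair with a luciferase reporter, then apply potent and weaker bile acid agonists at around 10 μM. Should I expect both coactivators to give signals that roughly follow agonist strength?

Expect a mostly flat plate. Even obeticholic acid, a potent agonist, gives no apparent PGC-1α response in that setup. It gives a small SRC1 response, while chenodeoxycholic acid and lithocholic acid give none.

The picture changes when you cotransfect FXR's partner, RXR. The PGC-1α response appears, and all three bile acids give an SRC1 signal at 10 μM. RXR is easy to overlook when Gal4 provides the DNA binding, but leaving it out would have you calling working ligands inactive. I would proceed as follows.

1. Prepare a base mix for each coactivator. Each well of a 96-well plate needs 5 ng Gal4 hybrid, 5 ng VP16–FXR and 50 ng pG5luc.
2. Divide the mix, adding an RXR expression plasmid to one portion and enough empty vector to the other to match total DNA. The RXR must carry neither Gal4 nor VP16.
3. Begin with 5 ng RXR plasmid per well. That figure is only a guess carried over from transactivation assays, so titrate it and choose the lowest effective amount.
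4. On a single plate, expose both portions to vehicle, a strong agonist and a weaker one. The weaker one matters because a small SRC1 response to the strong agonist can make an insensitive assay look healthy.
5. Give the same treatments to wells containing RXR and empty VP16 vector instead of the FXR hybrid. Any response that persists there cannot be credited to your FXR fusion.
6. Compare the vehicle baselines as well as the fold changes, so that you don't mistake a change in background for a change in ligand response.

If the two portions respond similarly, you can omit the extra plasmid. If an FXR-dependent response shows up only with RXR, as I expect here, use one fixed RXR dose for every ligand and describe what you measure as recruitment in the presence of RXR.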